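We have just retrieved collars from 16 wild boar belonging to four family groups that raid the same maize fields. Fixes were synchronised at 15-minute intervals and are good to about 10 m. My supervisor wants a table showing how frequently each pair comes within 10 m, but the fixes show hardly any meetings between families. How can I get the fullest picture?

Estimate each boar's position every minute with a continuous-time movement model, then mark the 15-minute periods containing any contact. This can reveal missed meetings between families.

Keep your original table, though. Independently fitted paths can drift a few metres off the fixes and hold littermates apart for an entire period, costing more contacts than you recover. Compare raw and predicted daily rates pair by pair, splitting within-family from between-family pairs. Where family rates shrink, inspect the predicted distances at recorded contacts and give your supervisor both figures.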